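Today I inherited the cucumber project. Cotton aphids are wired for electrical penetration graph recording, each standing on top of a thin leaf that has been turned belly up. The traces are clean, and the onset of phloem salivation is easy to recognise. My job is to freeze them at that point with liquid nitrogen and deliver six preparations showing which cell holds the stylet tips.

These aphids stand on top, right where the nitrogen will land. A direct hit would probably dislodge them and tear their stylets from the cell I want to identify. I will gently turn leaf and tether together until the aphid hangs underneath, check that the waveform persists, and pour on the opposite face so that the blade takes the force. I can still expect embedded stylets only every second or third try, which means 12 to 18 freezes plus dissection spares. That is a working estimate, so I will tally my own yield.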